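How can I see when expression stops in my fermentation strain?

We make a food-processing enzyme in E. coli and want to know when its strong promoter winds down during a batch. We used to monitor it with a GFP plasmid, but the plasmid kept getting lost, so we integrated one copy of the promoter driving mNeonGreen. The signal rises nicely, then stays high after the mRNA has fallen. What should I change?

The detail that matters is your move to one copy of mNeonGreen. You need an ssrA degradation tag to clear old protein, but recommendations based on plasmids can mislead you. With so much less protein being made, even the intermediate AAV tag can leave a strong promoter looking dark. Put ASV on the C terminus first. This "slow" tag affects mNeonGreen unusually strongly, so expect a half-life of around an hour. People's experiences differ, so verify that yours exceeds autofluorescence, and time its decay against an untagged integrant after blocking translation.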